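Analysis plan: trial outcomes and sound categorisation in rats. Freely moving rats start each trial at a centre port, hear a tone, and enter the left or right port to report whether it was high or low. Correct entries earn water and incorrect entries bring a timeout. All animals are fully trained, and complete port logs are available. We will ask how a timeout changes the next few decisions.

The primary analysis will estimate timeout effects within engagement states. A rat that stops listening and favours one port accumulates errors, each followed by the same choice. Since attentive rats seldom err, these stretches can make a pooled estimate indicate repetition even if attentive rats switch.

For each rat, we will fit GLM-HMMs (hidden Markov models with state-specific logistic choice rules) using tone and bias inputs. We will compare one to four states, each with multiple initialisations, by likelihood on held-out sessions. States with steep psychometric curves and few easy errors will count as engaged. Assignment will require posterior probability above 0.8, with other thresholds checked.

We will regress rightward choice on tone, session bias, and seven lags each of rewarded and unrewarded choices (right +1, left −1, otherwise zero), computed before splitting. Engaged, disengaged and pooled weights will be reported with error counts and intervals across rats.

Flat positive error weights, or repetition increasing over successive timeouts, will flag contamination. Because selection can itself create switching, we will compare our weights with identically analysed simulations of state-switching rats without history effects.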